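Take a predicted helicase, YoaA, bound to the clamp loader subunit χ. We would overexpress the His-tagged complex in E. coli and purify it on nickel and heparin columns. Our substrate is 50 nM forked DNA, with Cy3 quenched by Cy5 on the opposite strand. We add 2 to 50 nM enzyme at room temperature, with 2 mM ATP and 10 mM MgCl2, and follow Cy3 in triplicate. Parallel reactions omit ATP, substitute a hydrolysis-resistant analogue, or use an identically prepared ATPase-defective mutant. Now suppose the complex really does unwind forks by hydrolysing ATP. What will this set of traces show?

We expect Cy3 fluorescence to rise in the reactions containing both wild-type complex and ATP, because unwinding separates Cy3 from the Cy5 that quenches it. The initial slope should steepen as we go from 2 to 50 nM enzyme, roughly in proportion at first and perhaps less so as enzyme approaches the DNA concentration. The faster traces should level off as forks are used up or reannealing balances unwinding. Without ATP, with the analogue, or with the mutant, we expect traces close to baseline, apart from perhaps a small step when protein binds.

We might wonder whether a nuclease carried over from E. coli could produce the same rise, since cutting the DNA would also separate the dyes, and 10 mM magnesium would support it. To mislead us, though, it would have to survive both columns and then act only in the complete wild-type reaction. An ordinary nuclease needs no ATP, so it would raise the signal in the no-ATP and analogue reactions too. An ATP-dependent one, such as RecBCD, could pass those two controls, but it should be just as abundant in the mutant preparation, which comes from the same host through the same columns. We have no particular reason to expect appreciable contamination, and the parallel reactions would expose either kind.

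The straightforward prediction therefore holds. We will see a reproducible, dose-dependent rise with wild-type YoaA-χ and ATP, and essentially flat traces in all three controls. The no-ATP reaction shows that protein binding alone does not open the fork, the analogue shows that nucleotide binding is not enough, and the mutant ties the activity to YoaA's own ATPase site. Together, these traces will support the conclusion that the complex unwinds forked DNA by hydrolysing ATP.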